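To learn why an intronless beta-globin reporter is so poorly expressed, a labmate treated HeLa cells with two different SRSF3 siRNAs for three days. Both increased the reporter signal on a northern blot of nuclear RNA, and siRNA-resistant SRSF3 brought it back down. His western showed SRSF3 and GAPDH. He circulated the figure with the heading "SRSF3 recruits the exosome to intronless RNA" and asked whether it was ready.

The second siRNA and the rescue tie the effect to SRSF3, but the heading claims more. Depleting SRSF3 from HeLa also reduces the exosome adaptor NEXT. Any effective siRNA could cause that loss, and restoring SRSF3 could reverse it, so his controls would pass even if recruitment never happened.

The main repair is a fuller western. Every condition, including the rescue, needs the NEXT subunits RBM7, ZCCHC8 and MTR4 beside SRSF3, RRP40 and GAPDH. Loading control lysate at full, half and quarter strength will let him judge partial losses. He should also test his nuclear RNA for a promoter upstream transcript, with RRP40 knockdown as a positive control. Its accumulation would suggest broadly weakened decay.

Adding back MTR4 alone would not settle matters, because the other two subunits can stay low. A better test is the decay of a binding-site mutant in undepleted cells, followed in both nucleus and cytoplasm.

For now, the heading should read "SRSF3 promotes reporter turnover", and the discussion should raise NEXT loss as a possible route.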